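When few gourd seedlings respond to a soak in gene-silencing bacteria, it is natural to think that they needed more bacteria. At the density normally used on leaves, they need fewer. Success is highest in a fairly thin suspension, possibly because crowding provokes the seedlings' defences.

Yeast biologists meet something similar when they install a receptor that sends a selected protein for destruction. Producing it at full strength can leave more of that protein intact, perhaps because excess receptors each catch only one partner. In either field, the best dose is an intermediate one.

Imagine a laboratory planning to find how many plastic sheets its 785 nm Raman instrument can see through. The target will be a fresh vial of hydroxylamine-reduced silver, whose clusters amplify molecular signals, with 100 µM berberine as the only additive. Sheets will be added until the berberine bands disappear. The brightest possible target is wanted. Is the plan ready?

Once again, an active ingredient is set high with no milder comparison, which risks passing the optimum. Berberine takes the place of the bacteria or receptor, because it also makes the silver cluster. This target would be dim, and would vanish behind too few sheets.

Berberine's signal is brightest near 1 µM, several times fainter at 10–100 µM, and undetectable at 0.1 µM. Calculating surface coverage or seeing clumps won't reveal this. The laboratory should mix one part of 20 µM berberine with nineteen of colloid, check that its extinction band near 700 nm is stronger than at neighbouring doses, and use a freshly mixed vial.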